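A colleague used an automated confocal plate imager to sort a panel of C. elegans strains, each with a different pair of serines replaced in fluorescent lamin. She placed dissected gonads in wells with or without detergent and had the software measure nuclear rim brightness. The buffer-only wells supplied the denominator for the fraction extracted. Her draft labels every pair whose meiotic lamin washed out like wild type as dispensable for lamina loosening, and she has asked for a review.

The label is premature, and the buffer-only wells deserve their own analysis. Each strain retains other sites whose phosphorylation may be sufficient for extraction while lamin's inward redistribution is largely lost. Using those wells only as a denominator discards that information.

She should add an interior mask and run it on the equatorial slice of each unextracted nucleus. If the imager saved only projections, or interiors are indistinguishable from background, she needs new images. The software should calculate Q = (rim − background)/(interior − background) from mean intensities, followed by D = mean transition-zone Q/mean mitotic Q for every gonad. She should then compare each strain's D with wild type's, treating gonads as replicates.

Wild type should fall below 1. A pair whose mutation raises D toward 1 despite ordinary extraction contributes, probably together with other sites. Pairs normal in both assays should be labeled "no detectable effect" and tested in larger combinations.

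Support for this readout is still limited, with no accepted threshold. Running wild type and the eight-site mutant first would show her the instrument's separation and scatter.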